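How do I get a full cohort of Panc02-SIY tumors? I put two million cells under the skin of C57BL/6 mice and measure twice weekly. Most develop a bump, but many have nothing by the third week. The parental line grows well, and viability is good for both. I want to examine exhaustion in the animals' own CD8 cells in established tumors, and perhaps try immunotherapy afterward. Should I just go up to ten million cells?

**Best answer:** The initial CD8 response to SIY can reject a bigger graft too. Use 2.5–5 million cells and add one 200 µg intraperitoneal shot of anti-CD8 clone 2.43 that day. For twenty mice, order 4 mg plus some spare. This can get tumors growing in the whole cohort.

Depleting your readout sounds backward, but it does not end the chance for a response. Around three weeks later, expect tumors full of CD8 cells with exhaustion markers, most likely because antigen outlasts the antibody. Don't give a second shot. Bleed after a few days and weekly thereafter, staining with a clone that 2.43 doesn't mask, and harvest once the cells are back. Include a SIY multimer and a peptide-stimulated interferon gamma assay, since markers alone don't establish dysfunction. This hasn't been widely validated, so try it beside an isotype group first.

When you move to immunotherapy, treat undepleted mice in parallel and check CD103 on SIY-specific cells in both sets. Briefly silencing the implantation response can cost you later cures with radiation plus anti-CTLA4, though starting that pair three weeks after depletion is untested.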